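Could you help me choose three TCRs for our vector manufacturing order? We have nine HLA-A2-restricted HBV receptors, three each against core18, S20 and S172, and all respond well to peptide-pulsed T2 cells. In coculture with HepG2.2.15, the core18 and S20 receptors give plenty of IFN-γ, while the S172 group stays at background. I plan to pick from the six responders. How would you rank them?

Hold the order, because all nine are still candidates. An S172 TCR can miss HepG2.2.15 yet kill infected liver cells. Low envelope expression plus modest avidity may explain this, and cell background may contribute, though the evidence covers only two TCRs. Your six responders cannot establish that S172 is presented.

1. Retest on HLA-A2-expressing HeLa transfected with full-length, epitope-matched S, alongside high-envelope HepG2-SML and HepG2.2.15. Include antigen-negative counterparts of both backgrounds. Varying both antigen level and background matters most.
2. Titrate TCR-positive effectors from 1:1 to 1:50. Measure IFN-γ and viability, allowing 72 hours for hepatoma targets, since killing can accompany weak cytokine release.
3. Eliminate a nonresponder only where another TCR against its epitope responds specifically. Also eliminate anything that attacks antigen-negative cells.
4. Rank within each epitope, adding purified, transduced CD4 cells to reveal coreceptor independence.
5. Confirm the leaders on infected, differentiated HepaRG expressing HLA-A2, removing hydrocortisone when you add T cells and finishing at about two days.

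Then order the best confirmed receptors, ideally one per epitope.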